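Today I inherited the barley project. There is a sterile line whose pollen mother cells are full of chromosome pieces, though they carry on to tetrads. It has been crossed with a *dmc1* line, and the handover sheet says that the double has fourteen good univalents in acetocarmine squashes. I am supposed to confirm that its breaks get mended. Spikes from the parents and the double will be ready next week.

I should base the verdict on anaphase II to early telophase II, so I need older anthers too. Fourteen good outlines could conceal breaks, probably splinted by sister cohesion. I cannot assume how much barley hides, so I will score both divisions. I want about 50 late cells per line, over several plants, with fragments counted in each. I will write "mended" only if the double stays close to *dmc1* there and breaks demonstrably form. Grain set gets compared with *dmc1* too, though that helps only if *dmc1* sets some.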